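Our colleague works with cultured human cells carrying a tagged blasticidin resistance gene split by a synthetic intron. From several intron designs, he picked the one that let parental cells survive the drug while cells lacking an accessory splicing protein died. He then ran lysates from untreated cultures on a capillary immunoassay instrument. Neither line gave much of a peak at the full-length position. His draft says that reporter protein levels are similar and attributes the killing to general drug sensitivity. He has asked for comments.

The draft's conclusion does not follow, because two peaks near baseline cannot establish equal expression. A little resistance enzyme can keep a cell alive and still escape immunodetection. Choosing the design with the cleanest killing favors an intron that splices poorly even in the parent.

The main repair is to choose the protein reporter separately. He should return to his designs, make sure they span efficient to poor splicing, and measure survival and protein for each in both lines. For the immunoassay, he should take an intermediate design with a parental peak well above baseline and look for a clear reduction in the knockout. Both lines may survive blasticidin with that design, which is acceptable. The original remains useful for selection, and showing the whole series will link the two measurements.

Every run should include the efficient design as a detection control. If he must retain the original, he can measure spliced RNA by exon-junction quantitative RT–PCR, normalized to another transcript from the vector. For now, the draft should describe the comparison as below detection.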